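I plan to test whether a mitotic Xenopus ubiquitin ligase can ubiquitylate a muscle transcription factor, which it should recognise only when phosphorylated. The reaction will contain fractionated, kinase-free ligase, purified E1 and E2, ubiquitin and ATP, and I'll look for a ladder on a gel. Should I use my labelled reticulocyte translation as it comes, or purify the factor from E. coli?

A substrate made in a lively mixture does invite caution, since preparation can create unplanned forms. PCR of two splice variants, for instance, can produce looped hybrids that resemble additional variants. Reticulocyte lysate can add phosphates, and in whole mitotic extract these hasten the protein towards a hyperphosphorylated form that avoids degradation.

That escape relies on the extract's kinases continuing the job. Your ligase fraction has none, so it can neither drive that conversion nor supply the phosphates needed for recognition. Those acquired in the lysate are useful here, and bacterial protein would probably lack them.

Use the translation as it comes, without dephosphorylating it, which could sharply reduce ubiquitylation. Keep the lysate volume constant, and score the ladder against a reaction without ligase.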